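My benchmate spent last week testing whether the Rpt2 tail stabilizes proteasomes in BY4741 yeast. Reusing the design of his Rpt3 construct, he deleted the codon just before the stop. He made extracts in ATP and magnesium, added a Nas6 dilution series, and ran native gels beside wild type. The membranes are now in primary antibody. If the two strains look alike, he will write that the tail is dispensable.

Matching lanes would not justify that conclusion, because the Rpt3 design does not transfer to Rpt2. One missing residue confers Nas6 sensitivity on Rpt3 or Rpt5, while revealing Rpt2's more modest role takes removal of the full HbYX motif.

He should delete the final three sense codons, which preserves viability and ample 26S for the assay, and repeat the series. The sign to seek is doubly capped proteasome giving way to free regulatory particle. Since evidence for this allele difference is qualitative, his current mutant belongs on the same gel for comparison.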